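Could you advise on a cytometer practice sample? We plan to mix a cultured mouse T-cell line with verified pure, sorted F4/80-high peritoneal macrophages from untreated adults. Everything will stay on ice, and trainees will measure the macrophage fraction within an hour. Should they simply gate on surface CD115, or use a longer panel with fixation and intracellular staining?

Naming cells by a lone marker goes wrong when something else in the tube carries it, inflating the intended count. Whole peritoneal lavage has that problem. Its F4/80-low MHCII+ CD115+ CD11c+ cells include apparent dendritic cells as well as macrophages. CD64 and CD206 can't untangle them, so one counts cells with intracellular RELMα as macrophages and the rest as dendritic cells.

That requires the second population to be present, and your sort has left it behind. The only other cells are T cells, which lack CD115, so an intracellular stain would have nothing to correct. Use the surface stain, and have trainees count live CD115+ singlets as macrophages.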